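No cytokine, so no recognition: that hasty reading can let a self-reactive T cell receptor pass as tumour-specific. Faced with normal cells, T cells may produce almost no TNFα while plainly discharging their killing granules. Probably the normal cells display enough antigen for the easier response and too little for the harder one.

A plant virologist can slip in a similar way. Sequencing the small RNAs that plants make from invading viruses may find next to nothing in a heavily infected stand, possibly because the hosts are responding weakly. Both investigators want to know whether something is there, and both are relying on a living cell to react to it in one particular way.

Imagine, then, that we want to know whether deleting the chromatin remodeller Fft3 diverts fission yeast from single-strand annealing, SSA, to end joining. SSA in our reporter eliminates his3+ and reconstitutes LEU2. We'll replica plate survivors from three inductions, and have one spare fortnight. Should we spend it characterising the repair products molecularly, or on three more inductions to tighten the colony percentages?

Notice that those percentages also rely on a cell's reaction, and where the reaction can fail separately, the count comes out low. The SSA junction is our recognition or our infection. Growth on the replica is our cytokine or our small RNA. If the mutant repairs but doesn't grow, we'll see a diversion that isn't there, in six inductions as faithfully as in three.

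Choose the molecular work. His− Leu− colonies from this mutant can have a normal SSA junction. That rests on limited evidence, and its cause is unknown, so don't borrow a mechanism from the T cells. Sequence at least 10–20 double negatives per strain, taken from the nonselective plate, and call the fraction with the SSA product f. SSA among survivors is the His− Leu+ count plus f times the double negatives, all divided by total colonies and corrected for uninduced background. Put a binomial interval on f. Then time both cutting and product formation by qPCR. Late product with normal junctions would support delayed SSA, without implying any extra end joining.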